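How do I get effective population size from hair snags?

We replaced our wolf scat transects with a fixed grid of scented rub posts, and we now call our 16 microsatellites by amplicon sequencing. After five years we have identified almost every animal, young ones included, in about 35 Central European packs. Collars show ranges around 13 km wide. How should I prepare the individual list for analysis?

Tie the distance for dropping close relatives to your 13 km home range. Rub posts catch offspring living with their parents just as scats do, and sequencing the markers does not change that.

Simulate pairs of known kinship from your allele frequencies to find a first-degree threshold, perhaps 0.45. Drop one animal from each qualifying pair within that distance. Then estimate sibship Ne in COLONY, using full likelihood and a suitable mating system. Your remaining sample should be of the same order as Ne.

Resist widening the distance for safety. Fewer siblings ought to mean higher Ne, but with coverage like yours, a 25 km cutoff can return little more than half to two thirds of the 10 km value. Support for this is narrow and the mechanism unknown, so try both yourself. Report the sample sizes, and run equally large random draws to see whether sample loss alone explains any fall.

Finally, compare with demography. For European wolves, Ne is roughly the number of packs, so look for something near 35.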